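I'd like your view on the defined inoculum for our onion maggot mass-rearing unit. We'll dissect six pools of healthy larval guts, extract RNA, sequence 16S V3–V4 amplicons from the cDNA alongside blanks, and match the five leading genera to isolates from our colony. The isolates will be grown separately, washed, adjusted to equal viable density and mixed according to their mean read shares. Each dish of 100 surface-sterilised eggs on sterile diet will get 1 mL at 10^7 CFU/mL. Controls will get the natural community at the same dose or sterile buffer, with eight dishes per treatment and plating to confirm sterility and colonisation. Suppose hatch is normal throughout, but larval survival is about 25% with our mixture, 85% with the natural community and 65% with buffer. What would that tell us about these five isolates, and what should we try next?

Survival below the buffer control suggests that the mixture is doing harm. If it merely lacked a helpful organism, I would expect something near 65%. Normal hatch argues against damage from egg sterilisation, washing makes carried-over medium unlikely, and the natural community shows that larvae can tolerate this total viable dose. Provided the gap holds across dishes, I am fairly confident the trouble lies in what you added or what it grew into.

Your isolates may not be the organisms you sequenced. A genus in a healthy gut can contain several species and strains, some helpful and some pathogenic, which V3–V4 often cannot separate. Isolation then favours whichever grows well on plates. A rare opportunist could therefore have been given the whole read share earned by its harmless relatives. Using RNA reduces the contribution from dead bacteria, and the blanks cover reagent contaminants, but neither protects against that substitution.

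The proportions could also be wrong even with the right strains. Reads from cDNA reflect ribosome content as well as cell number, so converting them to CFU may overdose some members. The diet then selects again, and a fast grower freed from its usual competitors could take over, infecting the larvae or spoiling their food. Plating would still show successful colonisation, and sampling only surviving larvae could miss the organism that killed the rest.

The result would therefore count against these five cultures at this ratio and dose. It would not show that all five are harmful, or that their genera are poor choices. Before blaming a strain, I would ask whether these five have been tried in anything like their natural cell proportions. Your survey cannot tell you that. A genus rich in ribosomes would be overcounted in all six pools, and mixing by read share would turn that error into a real excess of cells. Even a useful resident might then do harm, and dropping it would hide the fault in the recipe.

I would keep all five and sequence 16S from the DNA of healthy gut pools. DNA has its own biases from gene copy number and dead cells, but it does not depend on ribosome content. Labs differ on how RNA and DNA profiles compare, so check in your colony by sequencing both from the same pools. Then remix the same isolates by their DNA shares and test them beside the original mixture and both controls, with dose and replication unchanged. If survival approaches that with the natural community, the proportions were at fault. The search for a harmful strain can wait unless the new mixture also fails.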